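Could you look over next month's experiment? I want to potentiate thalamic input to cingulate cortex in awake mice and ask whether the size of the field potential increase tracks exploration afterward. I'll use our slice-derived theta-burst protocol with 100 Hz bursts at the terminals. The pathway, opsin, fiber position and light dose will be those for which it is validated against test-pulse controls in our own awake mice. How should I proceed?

Use your protocol as it stands. The risk comes when a slice recipe enters an awake preparation untested. Orbitofrontal theta-burst with 50 Hz bursts, for example, leaves striatal responses near control levels. Outcomes differ among labs, so each should check its own preparation, and your validation covers exactly the pathway, opsin, site and dose you will use.

Record your baseline, induce as usual, and follow responses and exploration alongside your normal test-pulse controls. Average electrodes within each mouse before relating its change to behavior. Go straight to the main experiment.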